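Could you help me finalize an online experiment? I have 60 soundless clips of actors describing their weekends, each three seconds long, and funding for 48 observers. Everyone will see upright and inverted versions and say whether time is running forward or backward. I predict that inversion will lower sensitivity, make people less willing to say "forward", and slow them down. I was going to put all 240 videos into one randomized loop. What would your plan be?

The change that matters most is to split that loop by orientation, because it could produce two of your three predictions by itself. When orientation keeps changing, people may let "this face looks normal" stand in for "this is playing forward". The changes may also be disruptive, particularly on inverted trials. You could get a criterion shift of a few tenths of a standard deviation and a slowdown of several percent from the schedule alone.

1. **Build two blocks.** Put the 120 upright videos in one and the 120 inverted videos in the other, with a rest between them. Randomly give 24 observers each order.
2. **Shuffle direction inside each block.** Use the same 60 clips, once forward and once backward.
3. **Code the footage for blinks.** A blink helps people tell direction, and its absence encourages "forward" even in a blocked session.
4. **Take answers after the full three seconds.** Otherwise viewing time will vary with condition.
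5. **Score each observer in each orientation.** Treat "forward" as a hit on forward clips and a false alarm on backward clips, giving rates H and F. With z as the inverse cumulative normal, compute d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. Take logs of the reaction times.
6. **Test orientation and its interaction with block order.** Also compare both criteria with zero. They could both be negative, meaning that people favor "forward" throughout.

I expect your sensitivity prediction to hold, while the other two differences may become too small to detect. The case for this rests on little direct evidence, however, and neither mechanism is established. If you can recruit more people, randomly allocate observers to your original loop or to these blocks, with 240 trials in each. The design-by-orientation interaction will then test whether the schedule changes the inversion effect.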